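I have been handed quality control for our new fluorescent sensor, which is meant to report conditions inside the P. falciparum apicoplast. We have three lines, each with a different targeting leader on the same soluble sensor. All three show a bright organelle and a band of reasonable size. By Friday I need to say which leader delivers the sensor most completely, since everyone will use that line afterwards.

My default would be to drain the cytosol with saponin after a modest dose of KAE609, perhaps ten times the growth EC50, and trust an empty aldolase lane. But stopping growth and releasing aldolase tell me little about releasing this sensor. Any stranded cytosolic sensor would score as imported, flattering a poor leader. Correcting for leftover aldolase would not help, because proteins leak differently.

Dose is therefore my main decision. A cytosolic protein can escape incompletely at 100 nM and fully at 1 µM, with apicoplast and mitochondrial signals still in place. I will rank the leaders at 1 µM.

First I need all lines synchronized to about 30–34 h in normal-sodium medium, since stray rings could keep their cytosol and mimic good import. I also need to establish that our saponin bottle releases aldolase with drug and spares it with vehicle.

Then I will split each line into aliquots of roughly ten million infected cells for 2 h in vehicle, 100 nM or 1 µM. Saponin goes straight in to 0.05%, followed by two PBS washes. I will dissolve the pellets in 2% SDS, load equal parasite equivalents, and probe for sensor, aldolase and the membrane protein EXP2. Each line's score is its treated sensor/EXP2 ratio divided by its vehicle ratio. Should aldolase linger, I will revisit the smears and the saponin before touching the dose.

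What could still fool me? The case for 1 µM comes from one enzyme's tagged isoforms, and our sensor may behave differently. I want a leaderless sensor that washes out entirely, plus extra doses if the scores have not levelled off. EXP2 cannot tell me whether the apicoplast is intact, and a blot cannot tell me which organelle holds the sensor. I will therefore image unfixed extracted cells on poly-lysine within about 15 minutes, alongside a soluble apicoplast luminal marker.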